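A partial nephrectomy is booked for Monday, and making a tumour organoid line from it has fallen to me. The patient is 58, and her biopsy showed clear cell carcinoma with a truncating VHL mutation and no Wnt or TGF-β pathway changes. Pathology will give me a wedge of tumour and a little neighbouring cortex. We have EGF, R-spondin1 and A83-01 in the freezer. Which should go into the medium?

Her mutations tempt me to skip EGF and supply the others, but genotype misleads here. These cancers usually need added EGF despite VHL loss, while R-spondin1 and A83-01 mainly help the normal tubule cells that could overrun my wedge. I will use 50 ng/mL EGF and exclude both from day one.

To check, I will remove each factor singly from rich medium for both tumour and cortex, dividing two-week counts by each tissue's rich-medium count. Useful omissions lower only the cortex ratio. Protection in mixed cultures is uncertain, so I will follow the VHL mutant fraction across passages.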